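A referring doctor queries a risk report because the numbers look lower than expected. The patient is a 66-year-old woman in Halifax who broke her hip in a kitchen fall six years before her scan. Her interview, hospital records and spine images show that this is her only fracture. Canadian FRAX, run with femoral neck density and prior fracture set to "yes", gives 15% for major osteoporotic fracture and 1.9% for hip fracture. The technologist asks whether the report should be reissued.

Canadian FRAX with bone density does run low after certain fractures more than two years old, because its prior fracture question records neither site nor number. After two or more qualifying fractures, the major osteoporotic probability should be multiplied by 1.3 and the hip probability by 1.7. After a single clinical vertebral fracture, only the 1.3 applies.

This woman has had exactly one fracture, and it was at the hip. The ordinary output is appropriate for that history, possibly because age and bone density already capture the risk of people who survive well beyond a hip fracture. Handle the query as a routine verification.

1. Confirm that the Canadian model was selected and that age, sex, height, weight and the other clinical risk factors were copied correctly.
2. Check the femoral neck value against the scan, which should come from the unfractured hip.
3. Check the timing. Six years is well outside the two-year window in which a separate recency adjustment would be needed.
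4. Record the history as one low-trauma fracture with no vertebral involvement, and keep prior fracture set to "yes".
5. If the inputs are right, let 15% and 1.9% stand with no multiplier. They fall below the usual 20% and 3% thresholds, and the report does not need reissuing.
6. Reply to the doctor that the calculation has been verified and already includes her previous fracture.

In the reply, distinguish the probability from the treatment decision. A low-trauma hip fracture can justify treatment under clinical guidelines whatever the calculated score, and the doctor should weigh it on that basis. That is no reason to alter the reported numbers.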